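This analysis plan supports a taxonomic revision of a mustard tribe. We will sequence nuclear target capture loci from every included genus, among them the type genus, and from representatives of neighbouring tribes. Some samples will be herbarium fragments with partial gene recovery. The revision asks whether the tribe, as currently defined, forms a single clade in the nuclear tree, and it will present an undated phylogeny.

We will assemble and align the loci with our standard pipeline, screening as usual for contamination, paralogues and samples with too little sequence to place. We will infer a concatenated maximum likelihood tree with bootstrap support and a species tree from the individual gene trees, rooting both with outgroups. We will then examine support and gene concordance for the branch uniting the tribe.

More would be needed if the conclusion involved time. Crown ages obtained from treePL with one fossil can, in at least one plant family, shift by roughly 15–20 million years between analyses that recover practically the same backbone. That is why an age merits repeat dating across sample filters, alignments and clock settings. Our tree is undated, however, and the claim concerns branching alone, so topology and support are the relevant evidence. No dating runs are scheduled.

We will retain the tribe if both trees support it as a clade, propose new limits if both firmly reject it, and otherwise leave the classification unchanged and report the question as unresolved.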